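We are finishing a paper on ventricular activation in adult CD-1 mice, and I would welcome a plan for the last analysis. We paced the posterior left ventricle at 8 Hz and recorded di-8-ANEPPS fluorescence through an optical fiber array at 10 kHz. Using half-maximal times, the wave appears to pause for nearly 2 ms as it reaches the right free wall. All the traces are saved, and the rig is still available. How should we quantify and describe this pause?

Check the right ventricular upstrokes for two phases and retime them by their derivative before describing any pause. That thin wall probably lets septal fluorescence through, adding a slow climb after the fast rise. The higher peak can postpone the half-maximal crossing by about 2 ms, enough to explain everything you see.

Start by mapping upstroke shapes from lightly filtered signals, and see whether the fast-then-slow fibers are the late ones. Next, time every fiber at its Savitzky–Golay derivative peak, with the narrowest window that keeps the peak stable on the initial rise. Map the difference from your original times and recalculate the pause. Around 1 ms of artifact may persist.

Since the rig is available, add simultaneous unipolar electrograms. Subtract each electrode's steepest-downstroke time from the mean time of the adjacent fibers, and summarize by region and shape. This matters because my estimates have limited support and may not fit your optics. If you submit without electrodes, give both timings and do not call a pause of this size a conduction delay where the upstrokes have two phases.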